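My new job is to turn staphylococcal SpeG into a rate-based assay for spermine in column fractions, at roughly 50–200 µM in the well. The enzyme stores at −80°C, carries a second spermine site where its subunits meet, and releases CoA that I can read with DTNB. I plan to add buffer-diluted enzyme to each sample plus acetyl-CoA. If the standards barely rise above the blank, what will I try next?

More enzyme is tempting, but the substance I'm measuring is also a potential regulator of my detector. A protein kept away from its regulator may rest in a form that takes a while to leave. Its apparent sensitivity then depends on its recent past.

SpeG started without polyamine can show about a thousandth of its primed efficiency, with a sigmoidal response. My samples would fall on the flat foot of that curve, and I might abandon a usable assay. Spermine probably primes the protein by ordering a loop and shifting its assembly, though that is unproven and may not be the whole explanation.

My next attempt will therefore keep spermine with the enzyme at every dilution: 4 mM at 100 µg/mL, then 0.4 mM in a 40× stock. I'll dilute that twentyfold into each buffered standard or sample. The carryover adds 10 µM to every reaction, so even my zero standard must receive it. Primed enzyme half-saturates near 60–70 µM, so I'll dilute the richer fractions and shorten the reaction to approach 10% consumption. With matched unprimed wells for comparison, I'll pre-incubate 50 µL portions until extra time stops changing the rates, and only then add 50 µL of 2 mM acetyl-CoA.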